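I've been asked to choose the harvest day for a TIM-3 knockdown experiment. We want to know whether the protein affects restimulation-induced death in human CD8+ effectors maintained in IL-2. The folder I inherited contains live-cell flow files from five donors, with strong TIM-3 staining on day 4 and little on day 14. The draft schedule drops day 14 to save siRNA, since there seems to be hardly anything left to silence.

Dropping that arm assumes dim cells contain little TIM-3. But these cells were stained intact, and siRNA depletes protein wherever it sits. Late effectors can keep a large internal pool, enough for total TIM-3 to climb while the surface loses it. I could be discarding the day with the most target. Nor can I assume that pool is idle, so I need to measure it before choosing.

Here is what I'll do on both days.

1. I'll save whole-cell lysate from every donor, stain the remaining cells with fixable viability dye and anti-CD8, and split them.
2. Both portions get saturating anti-TIM-3 for 30 minutes on ice, then a wash.
3. Both get 15 minutes in 2% paraformaldehyde, a wash, and five minutes in 0.1% Triton, provided my epitope and fluorophores survive a pilot.
4. After a serum block, the total portion gets the same conjugate for 30 minutes while the surface portion sits in buffer. I'll wash twice and acquire.
5. Fluorescence-minus-one controls go through identical handling. They won't reveal antibody sticking inside cells, so I'll set the second dose beforehand using unstimulated Jurkats.
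6. From background-subtracted medians, I'll work out each donor's day 14/day 4 ratio, once for surface and once for total.

The total decides the schedule. If it holds or rises, day 14 stays. If it really is close to background, dropping that arm is reasonable. This pattern has limited support and my paired stain is unvalidated, so I'll blot the lysates before committing, and rely on the blot if the staining fails.

I must also verify knockdown by total protein, because an already dim surface tells me little. And I won't substitute a blocking antibody at day 14 to save money. It could leave the internal pool untouched and give us a misleading negative.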